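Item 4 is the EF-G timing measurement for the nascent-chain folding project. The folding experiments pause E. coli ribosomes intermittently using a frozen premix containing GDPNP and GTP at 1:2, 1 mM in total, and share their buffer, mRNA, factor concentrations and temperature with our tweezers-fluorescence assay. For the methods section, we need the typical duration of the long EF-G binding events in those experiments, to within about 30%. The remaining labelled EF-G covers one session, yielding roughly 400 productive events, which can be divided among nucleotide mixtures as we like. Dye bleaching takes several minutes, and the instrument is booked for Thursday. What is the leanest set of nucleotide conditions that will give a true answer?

My first instinct is to use GDPNP alone, because nearly every binding event should then be long and the scarce protein would go further. But that assumes a long event lasts the same time whether or not GTP is present. If nucleotide can exchange while EF-G is on the ribosome, or a pause involves release and rapid rebinding, GTP could cut it short. GDPNP alone would also stall EF-Tu and prevent normal cycling. I could end up with a precise lifetime for a situation the folding experiments never encounter.

A titration would reveal any such dependence, but the methods section needs a duration at just one composition. Buffer, mRNA, factors and temperature already match, so using the actual premix removes the need to extrapolate. It also reproduces any GTP hydrolysis or contaminating nucleotide in that stock, which a fresh mixture might not.

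Will I get enough long events? I cannot assume a third of them will be long, since EF-G need not use the two nucleotides equally. For roughly exponential durations, the relative standard error of the mean is one over the square root of the count. A third of 400 gives about 9%, and even a tenth gives 16%, which is about the required 30% at 95% confidence. That is adequate, but it argues against splitting the session.

I consider a GTP-only reference to define the short events, but the mixture will supply hundreds of those, and binding long enough to pause a ribosome should stand apart from normal turnover. Bleaching over several minutes would matter if pauses themselves approached minutes. For events of seconds to a few tens of seconds its effect is within tolerance, and the tweezers trace would expose a pause outlasting its fluorescence.

On Thursday I will run one condition, spending all 400 events on the folding experiments' own frozen premix, 1:2 GDPNP:GTP at 1 mM total. I will report the mean duration of the long population with its confidence interval. I am reasonably confident this will meet the 30% target.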